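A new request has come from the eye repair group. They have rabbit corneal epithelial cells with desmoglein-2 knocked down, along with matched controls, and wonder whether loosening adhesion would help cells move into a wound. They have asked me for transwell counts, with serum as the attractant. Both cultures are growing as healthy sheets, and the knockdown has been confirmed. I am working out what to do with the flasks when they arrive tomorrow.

Harvesting will break up those sheets. If I offer serum straight away, the controls may cross before reconnecting and look just like the knockdown. So I'll seed densely, near 120,000 cells/cm², and give them 12 hours on the membrane with both chambers free of serum, insulin and IGF1. Only then will the undisturbed inserts go over 10% serum.

I'm borrowing this from another protein in melanoma, and starved corneal cells may behave differently. Before believing "no difference", I need to see viable controls with desmoglein-2 at their borders when the gradient starts.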